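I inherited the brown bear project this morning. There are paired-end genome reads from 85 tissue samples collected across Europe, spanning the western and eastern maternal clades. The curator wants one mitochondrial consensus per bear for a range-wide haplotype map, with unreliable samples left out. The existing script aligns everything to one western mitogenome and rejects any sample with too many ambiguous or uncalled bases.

My worry is which bears that script would reject. Eastern animals can pick up false mixed sites and gaps on a western reference, even with deep coverage and strict filters. I could thin out a whole clade and blame the tissue.

So nobody gets dropped yet. I'll assign clades from a coding-region tree, then find a complete reference near each root, avoiding gaps, nonsense variants, clustered reversions and many private mutations. Every bear goes against each reference separately. Throughout, I'll use deduplicated, properly paired primary alignments, mapping quality above 30, base quality at least 20, depth at least five and a minor allele fraction of at least 0.15.

I don't know how large the effect is in bears, so I'll compare mixed and missing coding counts between references with a rank test within each clade.

The consensuses must come from the clade-matched alignments. Only then will I reject samples above the upper quartile plus 1.5 interquartile ranges for either count, setting limits by clade if the distributions differ.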